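When a gap widens, which side has moved? Bacterial gene switches are often rated against a standard switch. A regulator and its chemical trigger can turn that standard down, by unknown means, while the cells grow normally. Everything rated against it then looks stronger.

Immunologists meet the question when mutant and normal B cells share a mouse. The mutants may seem to divide much faster, when much of the gap comes from their neighbours slowing down. In each case, the experiment alters its own benchmark.

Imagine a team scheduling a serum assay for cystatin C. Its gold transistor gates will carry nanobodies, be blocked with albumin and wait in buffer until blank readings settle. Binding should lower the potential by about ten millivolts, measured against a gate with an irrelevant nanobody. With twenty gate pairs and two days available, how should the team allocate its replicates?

Replicates reduce scatter, but a benchmark that moves with treatment biases them all alike. The control gate is this team's standard switch, and serum is its trigger. Even after blocking, such gates can climb in potential on meeting proteins that later wash away. Nobody knows why, and protein-free blanks cannot expose it. Twenty pairs could deliver a very precise overestimate.

The schedule should therefore include a night of conditioning, which suppresses the shift while sparing target binding. Coat on the first day, then refrigerate sensing and control gates at 4 °C in phosphate-buffered saline (1× PBS) containing 10 nM lysozyme, keeping a few untreated spares. Next morning, challenge treated and untreated controls with target-free serum and the full range of standards. Commit the remaining pairs to replicates once treated controls stay within blank scatter and sensing gates still respond.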